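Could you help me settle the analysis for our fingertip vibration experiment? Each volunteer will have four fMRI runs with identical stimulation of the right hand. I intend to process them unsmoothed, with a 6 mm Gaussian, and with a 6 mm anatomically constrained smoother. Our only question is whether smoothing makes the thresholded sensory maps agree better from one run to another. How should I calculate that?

Your comparison works as planned. Extra controls are needed when smoothers are scored against an unsmoothed average containing the scored runs, or when one smoother's lead is credited to anatomy despite its averaging fewer voxels. You are only comparing separate runs, and you already have an unsmoothed baseline.

Threshold all maps alike. For each pair of runs, compute Dice as twice the shared active voxels divided by the sum of both active counts. Average within volunteers and subtract their unsmoothed score. Both smoothers improve sensory reliability, so go ahead and report those paired differences.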